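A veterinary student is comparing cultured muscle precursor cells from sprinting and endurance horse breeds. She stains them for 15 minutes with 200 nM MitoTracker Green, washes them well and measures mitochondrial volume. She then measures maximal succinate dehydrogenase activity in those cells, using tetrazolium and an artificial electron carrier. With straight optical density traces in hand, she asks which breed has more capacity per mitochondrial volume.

**1. Why might her traces misrepresent native capacity?**

The stain can lower the activity she is measuring, and a partly inhibited enzyme still gives a straight trace. Washing and bypassing the respiratory chain do not remove the problem. Binding to mitochondrial thiols might explain it, but that is unproven.

**2. How can she tell whether horse cells are affected?**

The effect is known from limited evidence in human airway muscle, so she must test it herself. She should assay stained and unstained sister cultures from each breed, taking 20–30 cells per group. The fractional loss is 1 − (mean stained rate/mean unstained rate). She cannot borrow a correction from elsewhere.

**3. How should she obtain both measurements from one cell?**

She should express GFP targeted to the mitochondrial matrix and verify that labelled, imaged cells retain the activity of unlabelled ones. She can then take confocal stacks, assay the same cells, and divide each rate by the fraction of the cell occupied by mitochondria. Both breeds need this label, since GFP tends to give greater fractions than MitoTracker, and nobody knows which is more accurate.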